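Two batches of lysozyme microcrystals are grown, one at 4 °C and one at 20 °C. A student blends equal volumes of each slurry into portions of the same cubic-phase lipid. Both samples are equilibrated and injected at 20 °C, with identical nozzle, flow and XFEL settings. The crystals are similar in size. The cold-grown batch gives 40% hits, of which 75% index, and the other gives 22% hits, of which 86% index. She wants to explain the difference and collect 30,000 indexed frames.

Question 1. When can temperature raise the hit rate by altering the stream, and does that apply here?

Answer. It can happen when lipid is extruded cold while remaining cubic. The stiffer material may widen and build up in lumps under the pulses, so that the beam passes through more crystals. Here both samples flow at 20 °C in the same medium. Only growth temperature differed, so there is no cold stiffening to account for.

Question 2. What is the sensible reading of the difference?

Answer. The ordinary one holds: the cold-grown slurry probably contains more crystals per unit volume. A higher concentration produces more hits and more overlapping patterns, which also fits the lower indexed share. A routine count under the microscope will check this.

Question 3. How many frames should she collect?

Answer. She should divide her target by the product of the two rates. The cold-grown batch yields 0.40 × 0.75 = 0.30 indexed frames per shot and needs 100,000 frames. The other yields about 0.19 and needs roughly 160,000. Provided diffraction quality is comparable, she should use the cold-grown batch.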